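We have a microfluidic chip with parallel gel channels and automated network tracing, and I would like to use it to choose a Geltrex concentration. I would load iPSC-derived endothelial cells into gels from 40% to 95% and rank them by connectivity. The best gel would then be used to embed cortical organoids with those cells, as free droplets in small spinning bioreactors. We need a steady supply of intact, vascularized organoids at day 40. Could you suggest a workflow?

I would make this choice in the bioreactors, starting from 80%. Your chip holds the gel between walls and contains no organoid, so it reports neither droplet survival nor growth on tissue.

Both omissions matter. Human brain endothelial cells alone form dense networks in 40% Geltrex and barely connect in 80%, but cerebral organoids embedded with them at 80% acquire surface networks. That recipe also works with cortical organoids and with iPSC-derived endothelial cells. Meanwhile, 60% droplets break easily during collection and shaking. They generally give more branching in a line that makes some vessels unaided, though your line could rank the gels differently, and your impellers could be gentler or harsher than a shaker.

1. On day 8, assign about ten organoids to each of three groups: 80% with endothelial cells, 60% with endothelial cells, and 80% without them.
2. For 80%, mix 20 µL of cold Geltrex with 5 µL of cold suspension containing 50,000 cells per organoid. For 60%, use 15 µL of gel and the same cell number in 10 µL. For the third group, replace the 5 µL of suspension with medium.
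3. Embed the organoids and set the droplets for 30 minutes at 37°C.
4. Feed all groups with one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF.
5. Begin agitation on day 11. An orbital shaker would run at about 85 rpm, but that number does not translate to an impeller, so use your normal organoid setting.
6. Count broken droplets at collection and at every feed, with the usual operator doing the handling.
7. On day 40, stain for CD31 and compare surface branching and continuity. The third group shows how much your line produces without help.

Plan production around 80%, even if it scores badly on the chip. Switch to 60% only if those droplets last in your reactors and give better networks on the organoids.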